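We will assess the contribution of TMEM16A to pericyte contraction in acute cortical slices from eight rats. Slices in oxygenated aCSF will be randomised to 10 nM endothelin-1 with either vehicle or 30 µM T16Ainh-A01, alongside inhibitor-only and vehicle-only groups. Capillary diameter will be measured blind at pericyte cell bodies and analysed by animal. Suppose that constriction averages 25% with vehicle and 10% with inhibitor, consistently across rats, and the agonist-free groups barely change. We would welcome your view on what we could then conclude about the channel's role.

Endothelin-1 raises pericyte calcium, opening TMEM16A; chloride efflux then depolarises the cell and recruits voltage-gated calcium channels. Could the inhibitor act downstream instead? At 30 µM this is a real possibility, because T16Ainh-A01 also inhibits those calcium channels and can relax vessels independently of chloride. Either action could reduce constriction from 25% to 10%. The inhibitor-only group cannot distinguish them, since unstimulated slice capillaries have little tone to lose.

You could conclude that the compound reduces constriction by about 60%, but could not yet credit TMEM16A. Test whether it also blunts high-potassium constriction, which largely bypasses TMEM16A, and repeat with the more selective Ani9 at about 2 µM or with pericyte-specific knockdown.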